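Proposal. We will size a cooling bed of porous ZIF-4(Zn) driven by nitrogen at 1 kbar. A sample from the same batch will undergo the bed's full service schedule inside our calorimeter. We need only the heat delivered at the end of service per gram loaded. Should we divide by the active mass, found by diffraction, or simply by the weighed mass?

Review. A medium present in bulk can alter whatever it penetrates, and this one will. Hours in compressed nitrogen lastingly shift ZIF-4's transition, probably through retained gas, and inactivate much of the powder, partly as a dense polymorph. That misleads anyone who assigns the result to the fresh framework or mixes data from before and after exposure.

You are doing neither. Your sample shares the bed's gas and history, so its losses belong in the answer, and knowing which crystals supply the heat would not change the total. Use the weighed mass. Integrate the final cycles, divide by the grams loaded, and size the bed from that figure.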